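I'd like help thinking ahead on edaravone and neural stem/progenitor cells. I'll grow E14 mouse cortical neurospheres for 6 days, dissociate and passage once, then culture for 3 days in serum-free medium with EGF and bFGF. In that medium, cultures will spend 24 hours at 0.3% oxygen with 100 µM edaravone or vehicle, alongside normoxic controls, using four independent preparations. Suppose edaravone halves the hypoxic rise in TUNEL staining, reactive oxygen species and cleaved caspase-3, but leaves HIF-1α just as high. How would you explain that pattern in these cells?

The natural reading is that edaravone scavenges radicals and reduces caspase-dependent apoptosis while oxygen sensing continues. At 0.3% oxygen, prolyl hydroxylases lack the oxygen needed to mark HIF-1α for degradation, so it stays high despite the antioxidant.

That would say less about progenitors if hypoxia had turned them into neurons or astrocytes. However, substantial differentiation usually takes several days and mitogen withdrawal or serum. Your cells retain EGF and bFGF, the exposure lasts only 24 hours, and low oxygen generally favours the undifferentiated state.

The first reading holds: edaravone partly protects these stem/progenitor cells, most likely by limiting oxidative damage downstream of, or parallel to, HIF-1α stabilisation.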